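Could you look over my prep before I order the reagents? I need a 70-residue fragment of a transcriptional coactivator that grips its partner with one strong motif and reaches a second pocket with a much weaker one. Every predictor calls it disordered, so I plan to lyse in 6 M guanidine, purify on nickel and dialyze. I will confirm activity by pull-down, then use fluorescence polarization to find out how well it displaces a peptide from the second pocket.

Your weak motif depends on a distant anchor, and local structure may be what lines them up. Guanidine could erase that structure beyond rescue by dialysis, while the anchor still gives a convincing pull-down.

Purify natively instead, lysing cold with lysozyme and avoiding denaturants and heat throughout. Then compare the competition constant at the second pocket with the overall dissociation constant, measured without washes. They should be close, and much weaker competition suggests poor cooperation. The evidence for this is limited, so if you need guanidine, test that material against a small native batch by competition.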